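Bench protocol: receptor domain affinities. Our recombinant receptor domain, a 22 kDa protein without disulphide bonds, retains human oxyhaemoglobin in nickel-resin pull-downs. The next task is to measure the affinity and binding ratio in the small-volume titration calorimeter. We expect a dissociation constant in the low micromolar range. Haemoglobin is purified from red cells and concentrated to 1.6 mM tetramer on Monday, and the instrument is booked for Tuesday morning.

Monday night is the critical stage. Above about 1 mM tetramer, oxyhaemoglobin dialysed in plain buffer can lose detectable binding by morning, even in the cold room.

1. Add 70 μL of neat β-mercaptoethanol to each litre of phosphate-buffered saline just before use, giving 1 mM. Dialyse both proteins overnight against an excess at 4 °C. Autoxidising haem releases superoxide and peroxide, and the reductant probably protects the binding surface from them.
2. Save the dialysate for every dilution and blank, because mismatched buffers produce heat.
3. Load about 1.3 mM tetramer (5.2 mM haem) in the syringe and 130–200 μM receptor in the cell. Make 2 μL injections at 25 °C.
4. Repeat the whole series into dialysate and subtract it, since dilution splits tetramers into dimers and contributes a signal. When fitting, expect 0.5 tetramers per receptor if each αβ dimer binds one receptor.
5. Cross-check without storing concentrated haemoglobin. Gel-filter fresh proteins into one buffer, promptly titrate 600–800 μM receptor into 20–40 μM haemoglobin, and subtract a receptor-into-buffer run. Reductant can be omitted, so prefer this route for any disulphide-dependent partner. Expect only approximate agreement, and note that receptor solubility may prevent saturation.
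6. If a trace matches its blank, read the preparation record first. An unprotected night makes the result inconclusive. A normal visible spectrum cannot clear the sample, because it reports on haem and misses side-chain damage. Prepare fresh, protected proteins, as late reductant may not restore activity.
7. Test a known binder against the suspect and protected stocks. Binding only to the protected one identifies a handling fault. This check matters because the precaution rests on limited qualitative evidence, with oxidation inferred. Neither EDTA nor other reductants are established substitutes.
8. Only then change the temperature, in case binding enthalpy is near zero. Confirm negatives by pull-down or NMR, which can reveal binding hidden beneath the dilution heat.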